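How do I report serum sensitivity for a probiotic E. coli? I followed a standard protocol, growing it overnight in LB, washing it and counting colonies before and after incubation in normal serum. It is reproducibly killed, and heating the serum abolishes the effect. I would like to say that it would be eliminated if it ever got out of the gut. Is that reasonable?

You have only shown that LB-grown cells die. Growing the same strain in glucose minimal medium can turn killing into multiplication. Repeat with parallel LB and M9 plus 0.4% glucose cultures, washing the starters and skipping any broth recovery before serum. Report final CFU divided by initial CFU for both, and base safety on the higher value. Cells fresh from mouse feces appear closer to M9 cultures, although few strains have been examined. If you can, check yours directly from singly colonized mice, without culturing it first.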